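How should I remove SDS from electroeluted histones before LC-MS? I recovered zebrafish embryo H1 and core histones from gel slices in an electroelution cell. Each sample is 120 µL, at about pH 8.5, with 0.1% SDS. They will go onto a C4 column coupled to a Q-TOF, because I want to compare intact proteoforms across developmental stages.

Most people would precipitate with acetone, but with histones in basic SDS buffer that can skew recovery toward H4 and leave no detectable H1. It can also generate a series of +98 Da peaks that you might interpret as developmental modifications. The probable explanation is that base turns some acetone into reactive condensation products. Keeping everything on ice or cutting the incubation short will not reliably help.

Switch to trichloroacetic acid (TCA). It holds on to H1, and the pellet dissolves afterward.

1. Add 40 µL of 100% (w/v) TCA dropwise to your 120 µL and invert. This gives 25%.
2. Incubate on ice for 30 minutes.
3. Spin at 4 °C for 10 minutes at 10,000 × g, then gently draw off the supernatant.
4. Wash twice with 500 µL of ice-cold acetone, spinning each wash at 16,000 × g for 5 minutes at 4 °C. Acetone should pose less risk now because the pellet is acidic.
5. Let the pellet air-dry for 20 minutes at room temperature.
6. Dissolve it in 100 µL of LC-MS water and dry it in a vacuum concentrator.
7. Reconstitute in your LC loading solvent. For capillary electrophoresis, you would use 50 mM ammonium acetate, pH 9, strictly after the acetone has gone.

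This advice rests on limited work with purified, passively eluted histones, so test your setup with a mixture of all five. Run input, eluate and final sample on a gel to locate any losses, paying attention to H4 because TCA favors H1. Compare processed and unprocessed spectra for H1 retention and new +98 Da peaks. Allow for losing roughly half overall, correct ratios between families for recovery, and recheck if your embryos yield very little protein or you increase the SDS.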